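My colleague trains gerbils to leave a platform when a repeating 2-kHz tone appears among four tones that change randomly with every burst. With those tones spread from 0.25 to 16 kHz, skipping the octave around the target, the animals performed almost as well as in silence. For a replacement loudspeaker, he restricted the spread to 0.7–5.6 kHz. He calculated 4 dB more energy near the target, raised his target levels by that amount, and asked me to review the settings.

Thresholds among sparse random tones depend heavily on whether the target stands out as a separate sound. Confining the tones to three surrounding octaves can remove that advantage despite the unchanged gap, so his targets may become undetectable. He should allow roughly 20 dB, a tentative human figure that needs checking in gerbils. To check, measure each animal's threshold with the same tone count, level and timing, placing the tones within a third of an octave of 2 kHz. Center the new target levels there, then interleave both ranges on the original loudspeaker if possible.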